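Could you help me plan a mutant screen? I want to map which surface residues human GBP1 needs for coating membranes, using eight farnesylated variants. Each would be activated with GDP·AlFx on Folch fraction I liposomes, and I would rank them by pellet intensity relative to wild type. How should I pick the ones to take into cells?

Most people would pick the faintest pellets, but that could rank polymerization instead of coating. With Folch, wild-type GBP1 mostly makes free polymers, and those sediment too. Build the screen on brain polar lipid, which it coats. Labs disagree about this preference, so view wild type on your own batch by negative-stain electron microscopy, looking for a roughly 30 nm fringe around the vesicles. Then image each activated variant with and without liposomes. Take forward first those that still polymerize alone but lose the fringe that wild type shows.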